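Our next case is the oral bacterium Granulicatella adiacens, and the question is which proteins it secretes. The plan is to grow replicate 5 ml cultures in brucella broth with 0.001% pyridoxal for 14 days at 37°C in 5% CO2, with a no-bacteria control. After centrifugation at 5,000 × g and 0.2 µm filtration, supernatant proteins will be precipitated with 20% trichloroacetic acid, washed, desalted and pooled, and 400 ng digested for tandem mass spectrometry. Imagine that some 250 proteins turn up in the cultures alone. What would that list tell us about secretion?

At first sight, we have a catalogue of 250 secreted proteins. They are absent from the medium control, and centrifugation and filtration have removed the cells.

However, we would get a similar list if some of the bacteria had burst, so we need to ask how much lysis is likely. Granulicatella in supplemented broth should finish growing within roughly a day or two, leaving about twelve days in spent, acidified medium, during which many cells will die and break open. Their soluble contents stay in the supernatant, pass through the filter and precipitate alongside anything secreted. Since cells hold far more protein than they usually export, lysis of even a few percent could supply many of our identifications. The no-bacteria control cannot reveal this, and every replicate shares the problem.

We should expect plenty of ribosomal proteins, elongation factors, chaperones and glycolytic enzymes. Signal peptides would flag plausible exported proteins, but we could not claim unconventional secretion for the rest. To do better, we would harvest during exponential growth, track viability and a cytoplasmic marker, and look for proteins enriched in the supernatant relative to a whole-cell lysate.

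As planned, the experiment tells us which proteins accumulate outside the cells in an old culture. Many will probably have come from dead bacteria, so we cannot treat the list as the secretome.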